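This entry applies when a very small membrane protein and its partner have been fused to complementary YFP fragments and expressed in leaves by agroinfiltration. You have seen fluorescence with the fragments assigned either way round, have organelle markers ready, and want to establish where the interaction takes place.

People usually pursue whichever pairing puts the smaller fragment on the smaller protein. However, either fragment can disrupt targeting while leaving bright fluorescence.

1. Image both pairings with every marker, because they may label different organelles.
2. Retag the small protein's opposite terminus, because tag position can redirect it.
3. Start at OD600 0.1 per strain and titrate, because excess protein can appear in additional compartments.
4. Report all patterns, because absence in one cannot exclude an organelle.

The frequency of such disagreements is unknown, so check each new pair.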